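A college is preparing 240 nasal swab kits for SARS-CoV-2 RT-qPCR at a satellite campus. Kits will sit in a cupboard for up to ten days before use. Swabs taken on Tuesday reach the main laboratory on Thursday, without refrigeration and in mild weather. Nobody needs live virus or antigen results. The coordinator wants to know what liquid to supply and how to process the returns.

Question 1. Most people would first supply transport medium and save any proteinase K treatment for the laboratory. Why does that fall short?

Answer. RNases from the nose would have two days to act, and staff would have to uncap infectious specimens to add the enzyme. Protease that is waiting in the tube preserves the RNA, probably by digesting those RNases. The fear that it will spoil in the cupboard is misplaced, because it lasts a couple of weeks in plain water. Additives are unnecessary, and Hanks-based medium can allow RNA loss even with enzyme present.

Question 2. How should the kits be made and processed?

Answer. Before distribution, combine 20 µL of 20 mg/mL proteinase K with 980 µL of nuclease-free water per tube, giving 0.4 mg/mL. Use the kits within about two weeks. Swabs go straight into the liquid and must be processed within three days. Keep the caps on for 30 minutes at 37°C followed by 30 minutes at 75°C, and regard the contents as infectious until inactivation is validated with your equipment. Purifying the RNA gives the best sensitivity. Alternatively, confirm that the protease is dead and use the liquid as up to two-thirds of the reaction, accepting a Cq two to three cycles later.

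Question 3. What must the college verify?

Answer. Support for these storage times is thin, and any sensitivity gain over adding enzyme on arrival is unmeasured. Let dilutions of stored and fresh enzyme digest BSA for an hour, and compare disappearance of the 66 kDa gel band. Next, spike fresh and aged tubes with intact virus at two levels, one near the detection limit, with and without pooled nasal fluid. Hold them for zero, one and three days at the worst transit temperature, then extract beside a reference in commercial RNA stabilizer. Fold loss is ideally 2^ΔCq. Finish by validating with paired patient swabs.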